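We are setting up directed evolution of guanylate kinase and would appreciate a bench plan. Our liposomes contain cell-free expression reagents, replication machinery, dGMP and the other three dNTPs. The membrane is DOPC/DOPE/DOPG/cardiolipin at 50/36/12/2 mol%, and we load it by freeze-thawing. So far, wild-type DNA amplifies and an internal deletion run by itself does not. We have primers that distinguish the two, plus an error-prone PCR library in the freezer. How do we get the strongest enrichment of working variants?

Settle the membrane before thawing the library. Yours supports replication, but it can let inactive templates amplify beside producers, probably because nucleotides leak despite their charge. Loading single templates will not stop this, and controls run by themselves cannot reveal it.

1. Prepare a less permeable membrane containing 30 mol% cholesterol. For 10 mg of lipid, use 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol. Make your current formulation too.

2. With each membrane, encapsulate wild-type and deletion DNA in separate batches. This separation is essential, since premixed DNA would leave you unable to tell leakage from two genes sharing a liposome.

3. Only after the final thaw, combine portions of the batches 1:1. Incubate this mixture and each unmixed batch in replicate, with DNase outside the liposomes.

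4. Sample at the beginning and end, inactivating the DNase before releasing the DNA. Run specific qPCR and compute A = E^(Ct_start − Ct_end). E is the amplification factor per cycle, or 2 for perfect doubling.

5. Compare the deletion's A in the mixture with its A alone. Any reproducible excess indicates cross-feeding. Then calculate enrichment in the mixture as A_wild-type/A_deletion.

6. Pick the membrane that enriches best while yielding enough wild-type DNA to recover. Cholesterol may roughly double enrichment, but expect some feeding to persist. If it remains heavy, try diluting or sequestering the escaped product and measure again.

7. Repeat with the templates premixed before encapsulation. If enrichment drops, suspect co-encapsulation and reduce the DNA concentration.

8. Begin the library and allow several rounds. Each should multiply the active-to-inactive ratio by approximately your enrichment factor.

The evidence behind 30% is thin, leakage has been inferred rather than observed directly, and another proportion may work better. Trust your own mixing results when choosing.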